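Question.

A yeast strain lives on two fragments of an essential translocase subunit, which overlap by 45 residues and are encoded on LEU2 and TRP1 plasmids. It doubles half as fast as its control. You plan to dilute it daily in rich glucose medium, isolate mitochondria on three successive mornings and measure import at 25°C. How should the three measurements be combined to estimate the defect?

Model answer. The samples come from one disadvantaged population after increasing amounts of growth. Wherever some members are free of a cost, their share rises with each generation, so successive samples describe different mixtures. For example, after a gene editor is delivered to cultured cells with a harsh reagent, the edited fraction can dwindle, probably because those cells took the heaviest dose and fall behind.

Here the unburdened cells would be ones that have rebuilt the gene, probably by recombination across the overlap. Import would drift towards normal, and a mean would understate the defect.

These measurements should therefore not be combined. Although both fragments are essential, full-length protein can reappear after one night without selection, so even the first sample is doubtful. Grow three independent cultures instead, with leucine and tryptophan withheld from plate to harvest, which can keep that protein undetectable. Grow a control carrying both markers in the same medium. Immunoblot each preparation, and average only those without a full-length band.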